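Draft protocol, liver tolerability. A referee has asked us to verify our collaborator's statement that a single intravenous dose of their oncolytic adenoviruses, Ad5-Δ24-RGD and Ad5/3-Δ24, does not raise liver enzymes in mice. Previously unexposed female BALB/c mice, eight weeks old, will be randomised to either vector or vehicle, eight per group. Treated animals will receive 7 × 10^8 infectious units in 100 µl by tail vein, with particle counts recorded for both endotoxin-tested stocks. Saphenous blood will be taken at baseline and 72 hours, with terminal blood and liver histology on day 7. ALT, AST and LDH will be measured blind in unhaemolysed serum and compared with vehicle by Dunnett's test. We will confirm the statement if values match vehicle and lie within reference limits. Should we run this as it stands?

The statement is that enzymes do not rise, so normal results confirm it only if blood is drawn when a rise could be seen. Several other possible weaknesses are already covered. Infectious units understate the capsid load, but particle counts are recorded. Endotoxin and prior exposure are addressed, and excluding haemolysis protects AST and LDH. Eight mice per group could miss a small shift, but the added requirement to stay within reference limits guards against overlooking a substantial one. Human adenoviruses replicate poorly in mice, which limits extrapolation to patients but does not affect a claim about mice.

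Timing is harder to dismiss. Within minutes of injection, much of the virus reaches the liver sinusoids and is captured by Kupffer cells. These can die rapidly and release LDH, while cytokines and recruited neutrophils can injure hepatocytes over the following hours. None of this requires replication or previous exposure. Virus entering hepatocytes then expresses early genes, which can cause injury over several days, followed by a T cell response. The 72-hour and day 7 samples suit those later phases, but nothing samples the first.

In mice, these enzymes typically clear with half-lives of hours to about a day. A modest first-day rise could therefore be gone by 72 hours and leave no histological trace on day 7, although findings on such a transient rise differ between laboratories. This dose may well be too low to cause one, but that is the point under test, and the draft could return the same normal values either way.

The protocol should be amended before it is run, by adding small saphenous bleeds at about 6 and 24 hours in all groups and requiring the same criteria to be met at those times. Move the baseline bleed to about two weeks before dosing so that cumulative blood loss stays within welfare limits. Confidence is high that the early samples are needed to support the statement, while an actual early rise remains only a risk.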